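Anyone training a network to unmix fluorescent dyes would assume that near-perfect test scores mean it works. From today's reading, they needn't. If training and test mixtures are both sums of pure-dye recordings, real mixtures can still be badly misread, probably because their spectra differ slightly from those sums. A test built on the same premise cannot challenge it.

Now for my own job.

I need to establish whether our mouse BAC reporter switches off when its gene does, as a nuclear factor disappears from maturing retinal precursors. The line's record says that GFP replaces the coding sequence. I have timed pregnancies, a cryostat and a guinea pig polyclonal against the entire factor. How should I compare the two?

I'd reach for double labelling, but that needs a standard that owes nothing to the thing being judged. Otherwise their errors travel together. GFP is my network and the stain is my test set. If the antibody binds the reporter, lingering GFP will bring lingering stain, and I'll conclude that both the gene and its reporter stay on.

The dye problem calls for real samples. My tissue is real already, so it's the detection that I must examine. The record could conceal an in-frame remnant of the factor, making co-staining circular. I'll see whether the stain leaves the nucleus in transgenics, sequence from the 5′ untranslated region into GFP, and stain cells expressing any fusion. If they light up, I'll score a separate cell-type marker against GFP in transgenics and native protein in nontransgenics, before and after the decline. A faithful reporter should shift as the native protein does.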